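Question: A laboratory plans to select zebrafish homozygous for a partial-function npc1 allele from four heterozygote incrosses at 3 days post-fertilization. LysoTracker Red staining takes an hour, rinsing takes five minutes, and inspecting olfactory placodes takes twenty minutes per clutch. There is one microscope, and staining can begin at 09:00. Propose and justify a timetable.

Model answer: Simply adding the listed times puts inspection directly after labelling. When all individuals acquire a label and differ mainly in losing it, that leaves no time for contrast to develop. Here siblings, three quarters of each clutch, could be selected by mistake, making the allele seem milder than it is.

Null npc1 larvae are only slightly brighter at first, and are identified by placodes that remain bright after two hours in dye-free water. A weaker allele may differ, so first score a pilot at one, two and three hours and genotype bright and dim larvae.

If two hours works, start staining at 09:00, 09:20, 09:40 and 10:00. Hold each rinsed clutch in fresh egg water, dark, at 28.5°C. Inspect at 12:05, 12:25, 12:45 and 13:05, keeping larvae that still fluoresce strongly once parallel wild types have faded.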